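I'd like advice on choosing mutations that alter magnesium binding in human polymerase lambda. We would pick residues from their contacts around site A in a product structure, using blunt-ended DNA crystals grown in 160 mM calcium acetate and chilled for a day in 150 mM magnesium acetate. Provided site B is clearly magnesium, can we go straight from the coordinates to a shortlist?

Those coordinates will average over whichever ions occupy site A at freezing, and calcium can still outnumber magnesium there, even beside product and a fully exchanged B. You could end up designing around calcium's geometry. The evidence is confined to occupancy refinement of one crystal form, so test yours.

Fit A independently with magnesium, sodium and a calcium/magnesium blend, comparing residual density, B-factors and gently restrained distances. Make your shortlist if magnesium fits near 2.1 Å with no excess density. If you find calcium, try repeated washes and reassess before ordering primers.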